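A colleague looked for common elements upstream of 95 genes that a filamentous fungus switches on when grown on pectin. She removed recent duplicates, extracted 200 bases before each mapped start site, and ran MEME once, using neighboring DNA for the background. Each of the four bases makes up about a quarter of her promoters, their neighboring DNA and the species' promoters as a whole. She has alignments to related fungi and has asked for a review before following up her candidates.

Keep the search as it stands and proceed to routine validation. Training on neighboring DNA becomes a liability when a gene set is compositionally skewed. In an unusually AT-rich family, for example, the model expects AT-rich words so often that real sites can drop out of discovery. Here the bases are evenly represented both locally and across the species' promoters. There is no such skew to hide a motif, and little reason to add a second background.

Removing duplicates and beginning with a short window were both sound choices. The remaining work is as follows.

First, extend the search to 500 bases with the existing background, in case some elements lie farther out. Hide the leading motif and search once more, hiding an equal amount of control sequence.

Second, locate matches to her candidates and to known fungal binding matrices. Lower a score cutoff only where that strengthens the peak near the start site without adding many remote hits. Any element already established for these genes serves as a positive control.

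Third, assess each motif in three ways, with correction for the number assessed. For position, compare the proximal count k with the count m in an adjoining upstream stretch of the same size, using a one-sided binomial test on k + m trials at probability 0.5. For enrichment, generate 10,000 dinucleotide-preserving shuffles, divide the actual count by their mean, and use the fraction reaching the actual count as p. For conservation, derive per-base scores from her alignments and compare sites with the remaining promoter bases in a one-sided rank-sum test.

Finally, rank motifs that satisfy all three highest, and view the positional distributions of the others before setting them aside. Her report should note that rare or highly degenerate sites can elude even a properly configured search.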